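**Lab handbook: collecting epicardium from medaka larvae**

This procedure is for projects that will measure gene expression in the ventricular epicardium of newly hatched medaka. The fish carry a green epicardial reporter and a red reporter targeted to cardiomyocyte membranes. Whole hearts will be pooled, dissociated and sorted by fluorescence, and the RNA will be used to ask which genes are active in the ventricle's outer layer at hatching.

Most people would first draw a green-only gate and dismiss anything with both colours as a doublet. In larval zebrafish, that loses part of the ventricular epicardium, because some of those cells show weak signal from a membrane-bound myocardial reporter. The remainder probably over-represents the outflow tract. Whether medaka behave alike is open, so check as follows.

1. **Run non-fluorescent and single-colour hearts.** You need these to set gates and to tell weak signal from background or spillover.

2. **Display red intensity for all live green singlets.** Excluding red events at the outset would hide the population you need to assess.

3. **Image intact hatchling hearts confocally before fixing the gate.** Record whether epicardial cells carry red signal, and in which region. This step matters most, because a sorter cannot tell you where a cell lived.

4. **If ventricular epicardial cells carry red, include double-positive singlets in the epicardial gate.** This is a workable way of retaining them, although its yield and purity against strict gating have not been established.

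5. **Collect red-only cells as cardiomyocytes.** This keeps double-positive epicardium out of your muscle reference.

6. **Compare markers between the fractions.** Use medaka counterparts of epicardial genes such as postnb, wt1a and aldh1a2, and sarcomeric genes such as ttn.2 and myh7. Even in zebrafish, the signal's source is unknown. It may be transgene expression or attached muscle membrane, and the latter could carry RNA. This comparison reveals only gross contamination.

7. **Revisit earlier samples if you find the overlap.** Describe strictly gated ones as covering the ventricle only partly and probably enriched for outflow tract, so that nobody overinterprets them.

If the epicardium lacks red signal and double-positive singlets are rare, use the strict gate. If ventricular epicardium carries it, keep those cells and complete the marker comparison.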